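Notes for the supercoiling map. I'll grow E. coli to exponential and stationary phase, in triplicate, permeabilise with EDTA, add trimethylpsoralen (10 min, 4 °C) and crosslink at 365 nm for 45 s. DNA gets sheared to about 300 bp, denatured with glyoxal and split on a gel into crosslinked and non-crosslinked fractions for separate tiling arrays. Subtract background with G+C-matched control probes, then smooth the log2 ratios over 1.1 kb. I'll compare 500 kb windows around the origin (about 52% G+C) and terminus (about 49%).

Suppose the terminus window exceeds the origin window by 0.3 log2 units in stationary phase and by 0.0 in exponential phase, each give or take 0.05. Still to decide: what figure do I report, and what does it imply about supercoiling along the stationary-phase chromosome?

Your signal is a 2^0.3, or roughly 1.23-fold, difference in the ratio of crosslinked to non-crosslinked DNA, so any artefact needs to be about that size and specific to stationary phase.

Psoralen's preference for A+T is the obvious candidate. Going from 48% to 51% A+T could add roughly 13% more TA steps, or 0.18 log2 units, which isn't negligible. But the sequence is identical in both phases, so this bias subtracts out. Your exponential result of zero could conceal a small opposing supercoiling difference, but composition cannot readily explain the change between phases.

Saturation or different psoralen uptake could spoil that cancellation. However, with crosslinks distributed randomly, the measured odds are e^m − 1, where m is the mean number per fragment. Moving from very light crosslinking to one crosslink per fragment amplifies a small log difference only about 1.6-fold, which cannot turn 0.0 ± 0.05 into 0.3. Similar crosslinked fractions on your gels would settle this.

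Origin copy number can be two to four times that of the terminus during growth, but it enters both fractions equally and cancels in their ratio.

Report the stationary-minus-exponential difference of 0.30 ± 0.07 log2 units, assuming independent errors, or about 23% greater relative crosslinking at the terminus. This supports the terminus region being more negatively supercoiled than the origin region in stationary phase, relative to the exponential baseline. It doesn't give an absolute superhelical density or say which region changed, and you'll need the intervening windows to call it a continuous gradient.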